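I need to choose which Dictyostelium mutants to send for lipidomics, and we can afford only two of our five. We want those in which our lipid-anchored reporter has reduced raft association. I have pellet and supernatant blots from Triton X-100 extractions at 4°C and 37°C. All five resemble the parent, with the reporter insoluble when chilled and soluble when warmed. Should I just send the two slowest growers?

Repeat the extraction at an intermediate temperature, and choose your mutants from that comparison. Your present conditions can make very different strains look alike, since even a feeble association may persist at 4°C and even a healthy one is lost at 37°C. Growth rate cannot supply the missing information.

1. Calibrate on the parent alone, for example at 12, 16, 20 and 24°C. Select the temperature at which reporter first appears appreciably in the supernatant. This choice matters most, and the suggested starting value of 20°C is thinly supported and may not suit your organism.
2. Fix that temperature and the timing. Prepare at least three biological replicates per strain for extraction there and at both extremes, alongside cells expressing cytosolic GFP.
3. Suspend washed, mid-log cells at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, already at temperature. Hold for 10 minutes in a controlled block.
4. Centrifuge at 1,000 × g for 5 minutes. Keep the supernatant and take up the pellet in 150 µL of extraction buffer.
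5. Centrifuge the supernatant at 17,000 × g for 10 minutes at the extraction temperature, keeping the liquid as the soluble fraction.
6. Give each fraction 50 µL of 4× sample buffer, heat at 95°C for 5 minutes, and blot 35 µL.
7. Confirm that GFP is always soluble and that the parent's reporter still pellets at 4°C and dissolves at 37°C.
8. Calculate background-subtracted pellet/soluble ratios at the chosen temperature. Test each mutant against the parent with Welch's t-test, allowing for five comparisons.

Send the two with the largest reproducible decreases, provided microscopy shows that their reporter still reaches the membrane. A decrease could come from altered lipids, changed anchoring proteins or reduced acylation, so it makes a strain a candidate without guaranteeing a lipid change.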